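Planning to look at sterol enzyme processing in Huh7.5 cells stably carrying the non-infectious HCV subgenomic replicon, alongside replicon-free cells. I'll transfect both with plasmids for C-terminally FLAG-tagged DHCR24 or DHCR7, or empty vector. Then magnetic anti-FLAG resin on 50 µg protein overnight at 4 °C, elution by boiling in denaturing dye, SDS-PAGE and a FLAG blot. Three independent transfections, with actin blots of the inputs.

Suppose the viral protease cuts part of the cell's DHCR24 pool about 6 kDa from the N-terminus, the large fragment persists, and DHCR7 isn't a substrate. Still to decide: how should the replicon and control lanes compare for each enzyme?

A C-terminal FLAG stays on the large fragment, so both intact and cut DHCR24 will be captured and detected. The small piece is untagged.

Could plasmid expression itself create an extra band? Both lines receive the same construct, so such products should appear in both, and the tag is at the opposite end from the cut. It would not explain a replicon-specific fragment.

Expect one DHCR24 band at roughly 60 kDa in controls, and a doublet at roughly 60 and 54 kDa in replicon cells. DHCR7 should give the same pattern in both lines. Empty-vector lanes should show only background, including any antibody chains released from the resin.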